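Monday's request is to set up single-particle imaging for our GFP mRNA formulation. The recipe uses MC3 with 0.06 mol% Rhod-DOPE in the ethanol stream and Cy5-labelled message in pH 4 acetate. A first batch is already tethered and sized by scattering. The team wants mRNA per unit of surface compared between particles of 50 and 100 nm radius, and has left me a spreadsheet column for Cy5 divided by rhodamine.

Before filling that column, I need to know what its denominator measures. Rhod-DOPE looks as though it belongs beside DSPC in the shell, yet premixed into MC3 particles it tracks volume. At pH 4, the cationic lipid presumably collects the anionic dye along with the message, though that is an inference from limited evidence.

This could erase the very difference they want. Between my two radii, the ratio changes by (100/50)^(a−b), with a the cargo exponent and b the dye exponent. Uniform loading makes a about 3. A true area label has b = 2 and gives a twofold rise, whereas rhodamine with b near 3 gives almost none. I would wrongly report equal mRNA per surface.

So I will make a second batch with labelled PEG-lipid and use that signal as the denominator. For both batches, I will correct for any evanescent decay, separate out particles lacking Cy5, and get the exponents from plots of log intensity against log radius. If rhodamine comes out near 3, I will rename the existing column as relative cargo per volume.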